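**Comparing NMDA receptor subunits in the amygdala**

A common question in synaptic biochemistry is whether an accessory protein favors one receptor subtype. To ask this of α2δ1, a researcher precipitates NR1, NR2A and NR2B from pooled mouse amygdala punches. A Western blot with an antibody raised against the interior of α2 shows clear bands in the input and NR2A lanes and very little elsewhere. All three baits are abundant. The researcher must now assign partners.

Different partners can carry differently modified pools of α2δ1, and one antibody may recognize only some, even after denaturation. Apparent NR2A preference may therefore conceal a shared association. Run each eluate on parallel blots against the α2 N terminus and δ1, including input and control IgG. Assign a partner whenever both signals are reproducibly above that control, even without an internal band. A negative assignment requires good bait recovery and silence from every probe. The effect is thinly documented and its attribution to glycosylation is tentative, but comparing these blots tests for it in your tissue.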